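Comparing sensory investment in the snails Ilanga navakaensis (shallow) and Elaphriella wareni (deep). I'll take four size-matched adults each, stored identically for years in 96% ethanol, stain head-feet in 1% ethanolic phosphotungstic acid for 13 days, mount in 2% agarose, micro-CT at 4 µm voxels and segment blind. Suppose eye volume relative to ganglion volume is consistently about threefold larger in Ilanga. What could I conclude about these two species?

You could conclude that adult Ilanga navakaensis have substantially larger eyes for their ganglion volume than adult Elaphriella wareni of the same size, consistent with greater relative investment in vision.

A threefold volume difference corresponds to about 1.44-fold in diameter. For an eye roughly 200–400 µm across, or 50–100 voxels, misplacing the whole boundary by one voxel changes the volume by roughly 6–12%. That is far smaller than the effect, and blind segmentation keeps expectation from steering it. Four animals per species give only an approximate effect size, but a gap this large in every individual is persuasive.

Shrinkage deserves a thought, since years in 96% ethanol followed by staining will reduce soft tissue volumes. However, both species share the treatment, and dividing by ganglion volume in the same animal cancels whatever shrinkage the two organs have in common. To create the result, Elaphriella eyes alone would have to lose an additional two-thirds of their volume in all four specimens. That is implausible, and such collapse should be obvious in the scans as buckled retinas or gaps around the eyes. The absolute volumes will underestimate those in life, but the comparison stands.

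Report each animal's eye and ganglion volumes alongside the ratio. Because the animals are size-matched, these will show directly how much of the difference comes from the eyes and how much from the ganglia.

The direction fits reduced visual investment in dim, deep water. Attributing it to depth would take several independent shallow and deep lineages, so state the finding for this pair: relative eye volume is about three times greater in I. navakaensis than in E. wareni.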